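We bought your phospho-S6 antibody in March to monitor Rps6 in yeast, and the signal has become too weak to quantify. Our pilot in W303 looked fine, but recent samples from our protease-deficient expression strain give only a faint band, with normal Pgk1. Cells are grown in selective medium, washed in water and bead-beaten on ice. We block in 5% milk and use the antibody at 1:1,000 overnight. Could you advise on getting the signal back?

The likeliest cause is loss of phosphorylation during harvest and lysis. Rps6 phosphorylation falls within minutes of nutrient removal, so a water wash can reduce it, and phosphatases remain active on ice, even in protease-deficient strains. Pgk1 would look normal throughout. Skip the wash, add TCA directly to the culture to 6 to 10%, and chill for at least 10 minutes. Pellet, wash with cold acetone, dry, and bead-beat in buffer containing 6 M urea and 1% SDS, then heat at 65°C for 10 minutes.

The next possibility is that these cells have less TORC1 activity to begin with. Selective medium, dense cultures and a switch to galactose for expression can all lower it. Harvest at OD600 0.4 to 0.8 after at least two doublings in fresh medium, with ample supplements for any auxotrophies.

Milk can also weaken phospho-specific signals, although it is less likely to explain the change if your pilot used it too. Use 5% BSA in TBST for blocking and for a fresh 1:1,000 dilution, incubated overnight at 4°C. Reused dilutions often fade.

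To separate these causes on one blot, run W303 in YPD and your expression strain in both YPD and selective medium, each harvested by your current method and with TCA. Include a negative control treated with 200 ng/ml rapamycin for 30 minutes, plus any leftover pilot lysate. Recovery with TCA points to handling, while recovery only in YPD points to the medium. If only W303 is strong, suspect the strain or the expressed protein, and compare an empty-vector control. A total Rps6 blot will confirm that the difference is in phosphorylation.

If even TCA-treated W303 is faint, try fresh secondary antibody and substrate, since Pgk1 often uses a different secondary. Should that fail, the primary may have deteriorated, so send us the lot number, storage details and blot image so that we can look into it.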